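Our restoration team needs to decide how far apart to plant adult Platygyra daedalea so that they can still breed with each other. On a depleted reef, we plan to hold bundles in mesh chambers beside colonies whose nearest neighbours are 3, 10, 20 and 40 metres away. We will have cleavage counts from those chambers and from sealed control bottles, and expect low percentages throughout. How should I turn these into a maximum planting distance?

A curve fitted straight to control-corrected counts could tell you that colonies 40 metres apart still breed together when they exchange no sperm at all. In this species, bundles in mesh can fertilise themselves at a low level while sealed controls remain blank. A tail of one or two percent could therefore be wholly selfing, and you would plant too sparsely. The reason the controls miss it has not been pinned down, so build the curve from parentage.

Before spawning, map and biopsy every egg donor and each gravid colony around it. Give each donor separate chambers. A control bottle for each may also help.

On the night, count chambers and bottles at three hours and again at six, when selfing in concentrated self sperm can be easier to see. Carry on even if the bottles contain no embryos. Pick out embryos at roughly four cells, late developers included, and rear them by mother and chamber for 36 hours or more.

Next, genotype the larvae and adults at around 650 filtered SNPs. Run CERVUS at 95% confidence and COLONY, with selfing permitted and the mother entered as a possible father. A larva with only maternal alleles and reduced heterozygosity is not outcrossed, whether it arose by selfing or by sperm-triggered parthenogenesis.

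For each donor, calculate:

Outcrossing rate = total fertilisation × (outcrossed larvae ÷ genotyped larvae).

Plot that rate against neighbour distance. Show how many larvae and mothers support each distance, because the fractions describe only survivors that yielded usable sequence. Any distance without genotypes gives you just a ceiling, which could be entirely selfing and cannot justify planting that far apart.

Decide what outcrossing rate the project needs, and choose a spacing at which the genotyped rate meets it. If none does, plant closer than your shortest distance.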